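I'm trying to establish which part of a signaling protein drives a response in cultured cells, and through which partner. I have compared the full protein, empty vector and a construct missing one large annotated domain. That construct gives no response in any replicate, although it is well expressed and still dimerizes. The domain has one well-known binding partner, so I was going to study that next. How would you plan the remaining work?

First make small deletions, about 10 to 25 residues each, end to end through the domain and the sequence on either side. The response may belong to a neighboring segment that your big deletion disabled, which expression and dimerization cannot rule out. Also see whether a fragment without the domain signals by itself, since that would prove the domain dispensable.

Wherever a short deletion silences the protein, particularly between domains, substitute equally long unrelated sequence. Assay every function separately, and call the segment a probable spacer for those that survive. Choose a partner only once this map is finished.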